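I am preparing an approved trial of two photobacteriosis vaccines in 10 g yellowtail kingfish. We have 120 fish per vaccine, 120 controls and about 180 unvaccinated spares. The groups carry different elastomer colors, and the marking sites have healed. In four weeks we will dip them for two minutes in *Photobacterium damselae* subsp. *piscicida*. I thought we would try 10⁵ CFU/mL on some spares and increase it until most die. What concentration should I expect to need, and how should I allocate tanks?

Give every fish the same entry site before you choose a concentration. This bacterium seems to penetrate intact skin poorly, so expect low, erratic mortality from your dip even at 10⁷ CFU/mL. A small tail cut makes mortality follow dose.

1. Get wounding added to your approval.
2. Next week, pilot 10⁴, 10⁵, 10⁶ and 10⁷ CFU/mL, each on 20 cut spares split between two tanks, with intact fish alongside. The evidence for cutting is thin, so confirm the trend in both replicates.
3. Take the concentration killing 60–80%, probably 10⁶–10⁷ CFU/mL.
4. On challenge day, have a blinded operator anesthetize each fish and make one 1–2 mm scalpel cut on the tail. Follow promptly with two minutes in the aerated bath, verified by plate count.
5. Stock all three colors equally in every tank, which separates vaccine effects from tank effects. Uninjured fish rarely catch this infection from tankmates. Cut fish might, so keep cut, sterile-bath controls both among them and on separate water.

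Euthanize moribund fish, and test them and survivors by kidney culture and PCR. Report 100 × (1 − vaccinated mortality/control mortality), noting that cutting may hide protection acting in the skin.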